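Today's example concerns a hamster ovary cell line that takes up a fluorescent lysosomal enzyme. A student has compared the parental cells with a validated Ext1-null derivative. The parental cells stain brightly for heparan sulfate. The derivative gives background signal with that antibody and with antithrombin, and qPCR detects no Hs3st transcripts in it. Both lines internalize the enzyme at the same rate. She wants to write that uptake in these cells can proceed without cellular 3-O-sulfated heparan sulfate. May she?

Think about when such a sentence gets people into trouble. They delete one 3-O-sulfotransferase, lose antithrombin staining, and declare the modification gone. Their cells still make heparan sulfate chains, however, and those chains can carry 3-O-sulfated motifs that antithrombin does not recognize, even when transcripts for the other isoforms are undetectable. Those researchers need to measure the remainder by mass spectrometry or confine their claim to the deleted enzyme's products.

Now look at which gene our student's cells lack. Ext1 encodes an essential part of the polymerase that builds the heparan sulfate backbone. Without it, the chains are not made, as her antibody staining confirms. Any sulfotransferase that escaped her qPCR would have no chain to modify, so her argument does not depend on what antithrombin can see.

She should therefore analyze the experiment in the ordinary way. She subtracts background, compares uptake rates across independent cultures, and reports their ratio with a confidence interval. Then she can write her sentence as proposed. Measuring individual sulfated structures would add nothing to it.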